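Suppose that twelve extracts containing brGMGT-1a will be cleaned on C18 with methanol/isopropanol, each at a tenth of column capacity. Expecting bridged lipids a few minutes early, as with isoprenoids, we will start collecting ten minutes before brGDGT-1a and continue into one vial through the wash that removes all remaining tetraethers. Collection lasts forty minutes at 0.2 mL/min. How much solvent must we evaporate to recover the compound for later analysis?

Overloading is the obvious concern, but these injections are well below capacity. More interesting is the use of one family's timing for another, which pulls predictions toward the familiar family. The prediction here is indeed likely to be wrong: branched brGMGT-1a emerges as two peaks about 0.4 and 0.7 minutes after brGDGT-1a, so a narrow early cut would lose it.

For that error to cost anything, however, the compound must fall outside the collected interval. Both the expected and the actual positions drain into the same vial, so neither recovery nor volume depends on the order.

Proceed as planned. Each extract yields 8 mL, giving 96 mL to evaporate for the twelve.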